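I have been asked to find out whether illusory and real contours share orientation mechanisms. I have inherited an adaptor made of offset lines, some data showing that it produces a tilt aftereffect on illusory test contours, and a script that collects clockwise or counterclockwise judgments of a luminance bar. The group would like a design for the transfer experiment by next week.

My instinct is to put the bar on gray. But then I change two things after adaptation: the contour type and the surrounding texture. Losing the texture can shrink the aftereffect to almost nothing, even with mean luminance preserved, so a null would not establish separate mechanisms.

I need to keep the surroundings, then. I'll copy the adaptor's field, aperture and line properties, make the lines continuous, shift them to lie halfway between the old positions, and put a black bar on top.

Could the crossings distort its tilt? I'll add a version with a 0.5° clear strip for a 0.1° bar, jittering the line ends by up to 0.3° so they form no edge. Gray and short orthogonal lines, equal in mean luminance, will be my mismatched comparisons.

Everyone will do every background in counterbalanced blocks. On each, my measure is the orientation judged clockwise half the time, adapted minus unadapted. I expect more transfer with matching, though far less than bar-to-bar adaptation gives. That expectation rests on few observers, so I'll pilot it.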